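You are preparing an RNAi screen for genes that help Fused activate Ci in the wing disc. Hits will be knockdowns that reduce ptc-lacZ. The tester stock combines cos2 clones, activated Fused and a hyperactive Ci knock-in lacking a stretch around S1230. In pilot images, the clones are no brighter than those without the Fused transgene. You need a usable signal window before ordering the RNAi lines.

The usual fix is to drive Fused harder, which assumes that the kinase can stimulate this allele in this background. It probably cannot. Without Cos2, Fused strongly activates Ci with intact sites, but fails to activate, and often inhibits, Ci missing a cluster. Hyperactive deletions are no exception. A knockdown that weakens Fused could even brighten your clones and be missed.

Map the deletion against S218, S286/T294, S1230 and S1382, counting what is gone. Then test it beside dose-matched wild type, each as the sole Ci source, in smo and smo cos2 clones with and without activated Fused. Normalize to wild-type borders from the same experiment, subtract the matching baseline, and test two-sided. Stain full-length Ci and anterior Engrailed to check for protein loss and reporter saturation.

If wild type also fails to rise without Cos2, suspect the Fused transgene. If only the deletion fails, screen with intact Ci, or restore Cos2 if the deletion responds there. Evidence for this reversal is narrow, so verify a rise in the final stock before screening.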